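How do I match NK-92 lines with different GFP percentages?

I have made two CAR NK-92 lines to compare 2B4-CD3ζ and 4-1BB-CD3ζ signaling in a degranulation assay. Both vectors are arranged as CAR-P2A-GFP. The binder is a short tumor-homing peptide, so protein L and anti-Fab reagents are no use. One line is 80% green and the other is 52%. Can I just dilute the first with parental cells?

Best answer: You can, once you have shown that both lines contain similar amounts of CAR. GFP establishes transduction, but a green cell may hold almost no receptor, and this can affect one vector while sparing its close relative. You would mistake that for weaker signaling. I know of no reliable failure rate for NK cells, so check your own lines by western blot.

Lyse about five million washed cells from each line and from the parental line. Run equal protein on a reducing gel and use an antibody against intracellular CD3ζ, initially around 0.2 µg/mL. NK-92 cells have their own CD3ζ near 16 kDa. Your CAR is the larger band that parental cells lack. Divide its unsaturated intensity by your loading control, then by 0.80 or 0.52 as appropriate. This roughly measures total receptor, without proving that it reaches the surface.

If the numbers are close, dilute as planned. If they are far apart, the assay is confounded. Should one band barely show, sequence that vector and try removing P2A-GFP, then compare both receptors in the same verified format.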